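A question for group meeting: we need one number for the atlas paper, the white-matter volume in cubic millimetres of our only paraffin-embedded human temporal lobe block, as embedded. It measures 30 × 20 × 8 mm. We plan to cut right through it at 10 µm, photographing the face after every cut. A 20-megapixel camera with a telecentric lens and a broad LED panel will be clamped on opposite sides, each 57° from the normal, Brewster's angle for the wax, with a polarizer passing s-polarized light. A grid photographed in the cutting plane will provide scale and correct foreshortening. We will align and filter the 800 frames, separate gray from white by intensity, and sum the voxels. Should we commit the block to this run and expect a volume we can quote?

Let's first ask what could spoil the geometry. Paraffin processing shrinks tissue, but we want the volume as embedded, so that needs no correction. Photographing the block avoids section distortion, the grid handles foreshortening, and 800 cuts at 10 µm cover the 8 mm. The oblique view demands depth of field, but the grid will show us any blur before we cut.

Next, is the polarizer the wrong way round? At Brewster's angle the surface reflects essentially no p-polarized light, so passing s keeps the glare. That is sensible if we want to see the cut face, because it reduces the relative contribution of tissue lying deeper in the translucent wax, which would otherwise smear boundaries between frames.

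But then we must ask what makes white matter look different in that reflection. Its familiar whiteness comes from light scattered within lipid-rich myelin. Processing extracts much of that lipid and fills both tissues with wax, and our optics favour the surface, where brightness depends on refractive index and the texture left by the knife. Gray and white may well cut differently enough to give good contrast. However, texture could also vary with fibre direction, wax infiltration and blade wear, so some white matter might read as gray. Nothing we have so far shows that intensity follows tissue class. Filtering and averaging 800 frames would not remove such a bias, and the photographs alone might not reveal it.

That matters because we have only one block, and the run consumes it. Fortunately the cuts produce sections, so an independent answer is cheap. Keeping every fortieth from a random start gives us twenty, 0.4 mm apart. Stained for myelin and registered to their own photographs to undo stretching, they give white-matter areas that we can sum and multiply by the spacing, even if thresholding fails.

So we should not commit to the photographs alone. We should cut the block while collecting that stained series, and quote the voxel sum only if its boundaries agree with the stains, otherwise quoting the section estimate. We can be confident of a defensible volume that way, while the intensity method remains unproven.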